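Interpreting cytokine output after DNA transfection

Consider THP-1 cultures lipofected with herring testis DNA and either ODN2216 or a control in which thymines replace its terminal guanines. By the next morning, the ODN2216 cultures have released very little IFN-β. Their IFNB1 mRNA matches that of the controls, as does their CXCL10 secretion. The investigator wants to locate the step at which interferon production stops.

Normal CXCL10 does not establish healthy protein synthesis, because it can escape a global translational shutdown that silences interferon. Measure translation directly, alongside viability. Eight hours after transfection, add 100 µg/ml cycloheximide and resolve cytosolic lysates on 10–50% sucrose gradients. Polysome loss at 254 nm indicates shutdown. Add equal foreign RNA to four fractions before extraction and RT-qPCR. For each transcript, divide 2^(Ct_spike − Ct_target) by its sum across fractions. Relative to controls, escape appears as CXCL10 moving to heavier fractions while IFNB1 moves to lighter ones.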